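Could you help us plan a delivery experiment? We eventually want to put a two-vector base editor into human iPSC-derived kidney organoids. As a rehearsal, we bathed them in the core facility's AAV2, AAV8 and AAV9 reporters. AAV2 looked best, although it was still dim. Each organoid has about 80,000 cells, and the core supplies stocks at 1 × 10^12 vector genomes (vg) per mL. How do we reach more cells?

Get AAV6 before optimising anything else. Your panel omitted the strongest starting candidate, so its winner may still be a poor vector. Expect AAV6 to give fluorescence across most of an organoid where AAV2 gives a weak signal. That advantage also holds in renal monolayers, so dimness need not mean poor penetration.

1. Compare AAV6 with AAV2 using identical reporter cassettes, and leave some organoids untreated.
2. Suspend intact organoids individually in a low-adhesion 96-well plate.
3. Add 100,000 vg per cell. For you, 80,000 × 100,000 ÷ 10^12 gives 0.008 mL, or 8 µL per well.
4. At 72 hours, image them and measure the positive share of live single cells against the untreated gate.
5. Section spare organoids and stain with LTL for proximal tubules and PODXL for podocytes. Support for this choice is limited, and even coverage is not assured.
6. Repeat with the editor, monitoring viability and injury markers.

Reporter coverage will overstate editing, which needs both vectors in one cell and may reach only a few percent. Measure editing directly over several weeks.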